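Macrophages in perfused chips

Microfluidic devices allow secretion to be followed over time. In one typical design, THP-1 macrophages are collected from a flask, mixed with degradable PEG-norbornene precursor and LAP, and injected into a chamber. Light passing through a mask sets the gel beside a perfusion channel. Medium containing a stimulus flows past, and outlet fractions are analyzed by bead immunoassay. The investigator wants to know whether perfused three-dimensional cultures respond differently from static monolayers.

A hasty report would attribute weak outlet signals to flow or the matrix, when many of the loaded cells might simply be dead. Curing in a chip uses the same radical chemistry as curing in a mold. Previously differentiated THP-1 cells can fare badly under exposures that monocytes withstand. Radical sensitivity is the leading explanation, though harvesting damage and poor adhesion remain possible.

The remedy is to load monocytes and turn them into macrophages on the chip.

1. Mix untreated cells, at 5 million/mL, into PBS containing eight-arm PEG (7 mM norbornene), crosslinker (5 mM thiol), laminin-derived peptide (2 mM), and LAP (2 mM).
2. Fill the chamber and deliver 10 mW/cm² of 365 nm light to the gel for two minutes.
3. Supply 200 nM PMA in RPMI with 10% serum for 72 hours. Reserve some chips without PMA.
4. Flush at least twice with PMA-free medium before stimulation. If resting secretion stays high, test a longer flush or a recovery period.
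5. Take live/dead confocal stacks on days 1, 3, and 7.
6. Recover gel from spare chips, pooling enough for cytometry. Incubate it in 1 mL of 300 U/mL collagenase at 37°C for up to half an hour, mixing every ten minutes, and collect cells at 150 × g for five minutes.
7. Stain CD11b before fixation and CD68 after permeabilization. Compare with untreated chips and flask-differentiated macrophages, which the cells should resemble. This check also matters because PDMS devices can absorb hydrophobic compounds such as PMA.
8. Calculate secretion rate per cell as outlet concentration × flow rate ÷ viable cell number.

Experience differs among laboratories, and the supporting evidence concerns a single soft formulation. Compare survival under both loading orders in a few of your own devices, and do not assume that the outcome extends to primary macrophages or stiffer gels.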